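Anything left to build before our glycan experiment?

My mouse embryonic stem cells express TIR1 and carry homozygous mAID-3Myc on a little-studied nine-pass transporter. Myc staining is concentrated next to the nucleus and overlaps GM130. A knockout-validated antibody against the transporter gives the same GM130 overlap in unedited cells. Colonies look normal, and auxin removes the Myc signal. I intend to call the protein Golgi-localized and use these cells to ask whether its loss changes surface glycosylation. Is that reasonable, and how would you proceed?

Best answer: That is reasonable, and you have the knock-in you need.

Golgi staining from a degron fusion deserves suspicion when nothing else shows where the protein belongs. The cassette can delay a multipass protein on its way to another membrane, and cells may still thrive, presumably on the small amount that gets through. How often this happens in mammalian cells is unknown. In that position, you would make a companion line with just the epitope and take the location from it.

Your validated antibody has already answered the question. It finds the transporter in the Golgi of unedited cells, where no tag could have put it, and the fusion agrees. I would carry on in this order.

1. Prepare the location figure with native staining and Myc staining side by side, each with GM130. Quantify the Golgi fraction per cell as background-subtracted signal within the GM130 mask divided by total signal. Include the knockout as the specificity control.
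2. Collect lysates at intervals after adding auxin and find the earliest time at which the protein is essentially gone. If your antibody works on blots, compare untreated tagged and parental cells too, since some degron lines lose protein without auxin.
3. Set up tagged cells and TIR1 parental cells, each with auxin or vehicle, and repeat on separate days. These four groups separate depletion from effects of the tag or the compound.
4. Measure surface glycans, for example by lectin flow cytometry, at several times over a day or two. Existing glycoproteins must turn over, so the surface will lag behind transporter loss.
5. Compare the auxin response in tagged cells with that in parental cells. Support any difference by restoring a degron-free copy or by knocking the gene down independently.

You can describe the transporter as Golgi-localized now.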